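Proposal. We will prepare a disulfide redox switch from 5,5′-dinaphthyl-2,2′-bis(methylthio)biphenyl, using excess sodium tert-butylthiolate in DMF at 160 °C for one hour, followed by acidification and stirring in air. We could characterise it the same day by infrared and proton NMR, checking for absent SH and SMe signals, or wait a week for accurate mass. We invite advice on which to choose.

Review. The quicker option infers a structure from what disappears during a drastic treatment. Such treatments can make unplanned products that satisfy the same criteria. In RNA sequencing, primer-derived byproducts can pass as real tags, possibly because the copying enzyme gives them the same handle.

Your likely impostor is the dibenzothiophene. Although the scope is poorly known, these conditions can make it the main product by expelling one sulfur. It also lacks SH and SMe, so you could spend months on a switch containing no disulfide.

Wait for the mass, request soft ionization, and decide sulfur count before oxidation state. Relative to starting material, disulfide loses 30.047 and dithiol 28.031, but dibenzothiophene loses 62.019. Meanwhile, treat a narrowly split bay proton far downfield, around δ 8.2–8.7 in CDCl₃, as provisional evidence of closure.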